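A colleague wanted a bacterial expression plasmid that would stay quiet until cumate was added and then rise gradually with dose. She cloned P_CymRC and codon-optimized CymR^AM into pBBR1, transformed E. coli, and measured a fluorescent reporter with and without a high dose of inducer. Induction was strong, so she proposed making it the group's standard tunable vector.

Strong induction establishes neither a quiet baseline nor gradual control. Her repressor's two substitutions, S110G and A171V, increase sensitivity at the cost of more leak and a narrower dosing window on this backbone, E. coli included.

She should retain the promoter and optimized cassette while reverting both sites to Ser110 and Ala171. That combination, CymR^GV, should leak less than either the evolved or canonical circuit. Before distributing it, she should verify this side by side with a full titration, a solvent control and western blots of uninduced cells, since fluorescence can conceal leak.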